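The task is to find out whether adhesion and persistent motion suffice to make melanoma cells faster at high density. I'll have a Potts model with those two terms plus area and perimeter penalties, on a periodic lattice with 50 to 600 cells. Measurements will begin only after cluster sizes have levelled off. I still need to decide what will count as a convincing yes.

Start-up transients are the obvious worry, but waiting for the plateau deals with them. Less obviously, I'm assuming that bodies block each other when nothing requires them to be continuous. A body that can disperse and regroup may pass an obstacle without ever going round it as a whole.

With 600 propelled cells, such passages could lift mean speed, and I would announce that two ingredients suffice when they don't. This kind of model can produce a rising speed curve, probably through fragmentation and interpenetration, that falls instead once connectivity is imposed.

So I'll count each cell's components, taking care not to score a cell wrapped across the boundary as broken. I'll rerun every density with a connectivity constraint, check that solitary cells still behave, and repeat over plausible propulsion strengths and contact energies. I'll also fit persistence times, since flat persistence under rising speed is a warning. A yes requires the speed-up to remain in whole cells.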